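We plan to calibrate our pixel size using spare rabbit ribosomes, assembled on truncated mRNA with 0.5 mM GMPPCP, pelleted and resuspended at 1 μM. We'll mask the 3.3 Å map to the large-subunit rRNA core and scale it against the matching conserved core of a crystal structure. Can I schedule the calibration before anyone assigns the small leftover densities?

Best answer: People will ask whether your reference has a magnification error of its own, but a crystal structure gets its scale independently of any microscope.

Your preparation does combine an empty binding site with a temporary excess of something that might stick to it. GMPPCP may linger at the unoccupied mRNA latch despite the dilution, and someone naming densities by homology could mistake it for part of a factor.

For that to hurt, though, your answer would have to depend on what occupies the latch. The latch is on the small subunit, outside your mask, and your scale comes from distances across the large subunit's core. It will be the same with or without that nucleotide. Go ahead and schedule it: step through voxel sizes and take the one giving the highest correlation with the reference.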